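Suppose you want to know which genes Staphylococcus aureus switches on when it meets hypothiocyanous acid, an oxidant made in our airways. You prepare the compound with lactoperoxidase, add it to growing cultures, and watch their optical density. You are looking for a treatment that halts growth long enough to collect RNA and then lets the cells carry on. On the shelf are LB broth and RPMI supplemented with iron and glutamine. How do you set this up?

Most of you would take RPMI, reasoning that broth quenches oxidants. Take LB. Strain COL loses an hour or two of growth there at about 135 to 250 micromolar, then recovers. In RPMI, 250 hardly delays it, and your dilute stock may never reach an effective dose. We don't know why, and the evidence is narrow, so measure the response again for any other strain or oxidant.

Make the compound fresh and filter off the enzyme. Measure how much it bleaches 2-nitro-5-thiobenzoate at 412 nanometers over one centimeter, multiply by the dilution factor, and divide by twice 14,150. That is your molarity.

Next, divide three independent cultures at an OD540 of 0.5. Give them 0, 95, 135, 175, and 250 micromolar in equal volumes, and watch for four hours. You want the stall still under way when you sample, which usually means 175 with a 30-minute harvest. Finally, confirm that viable counts have held and that the reductase gene merA is strongly induced. Let measured growth choose your medium, because the ingredient list can mislead you.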